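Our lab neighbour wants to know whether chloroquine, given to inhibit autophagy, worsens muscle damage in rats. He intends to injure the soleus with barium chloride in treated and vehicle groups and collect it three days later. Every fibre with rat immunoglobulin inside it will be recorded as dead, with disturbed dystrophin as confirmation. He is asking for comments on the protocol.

The protocol needs one check, because both markers can appear in fibres that apparently recover. Three days after cardiotoxin, autophagy-deficient Atg16L1 hypomorphic mice show immunoglobulin and internal dystrophin across much of the muscle outside the lesion, whereas wild-types do not. Three days later, that territory is free of immunoglobulin and its dystrophin is sarcolemmal. The evidence is pictorial, without counts, and whether it carries over to this drug, injury and species is an open question.

He should survey entire sections from both groups for stained fibres that retain normal size, shape and peripheral nuclei and have no infiltrate nearby. If none turn up, his scoring can stand.

If they do, he should record them in their own column and examine the same territory in additional rats on day 6. Uninjured rats on matching treatment supply the baseline for small, centrally nucleated fibres. An excess, backed by embryonic myosin staining, means he should add that column to the dead count. If the territory is intact, he should leave it out.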